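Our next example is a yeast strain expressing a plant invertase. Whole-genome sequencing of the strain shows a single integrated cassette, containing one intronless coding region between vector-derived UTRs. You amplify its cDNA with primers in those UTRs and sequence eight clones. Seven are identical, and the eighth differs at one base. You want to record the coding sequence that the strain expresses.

Take the sequence shared by the seven clones, check it against the cassette, and record it. When would that vote be unsafe? It can fail when duplicated first exons give transcripts different 5′ UTRs, so that a primer favors one of them. Then you need two forward primers and genomic follow-up. But this strain has one sequenced, intronless cassette, so your primers have no rival copy to choose. The lone difference is most likely a copying or sequencing error, and your single primer pair has done the job.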